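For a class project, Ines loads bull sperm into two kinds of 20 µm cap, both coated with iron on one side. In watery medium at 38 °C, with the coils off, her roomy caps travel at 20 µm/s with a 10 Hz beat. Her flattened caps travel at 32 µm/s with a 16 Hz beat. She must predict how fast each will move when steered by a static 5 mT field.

Question 1: What speeds should she predict?

She should multiply by about 1.6, giving 32 µm/s for roomy caps and 51 µm/s for flattened ones. Assuming that the field only sets direction could leave her about 40% low. Doubling the field would probably add little.

Question 2: Where does the gain come from, given that the caps are unchanged?

Speed equals beat frequency times distance per beat. Cavity shape mainly sets frequency, while the field should lengthen each advance from 2 to roughly 3.2 µm. The flagellum probably changes its waveform when head yaw is restrained. A drag calculation with a prescribed beat leaves out that response.

Question 3: How can she test the prediction?

The factor has little evidence behind it, so she should film both designs with the field off and on, for three seconds at 500 frames per second. She can take speed from positions smoothed over 0.1 seconds and frequency from tail curvature. Individual cells should speed up reversibly at steady frequency, while empty caps stay put.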